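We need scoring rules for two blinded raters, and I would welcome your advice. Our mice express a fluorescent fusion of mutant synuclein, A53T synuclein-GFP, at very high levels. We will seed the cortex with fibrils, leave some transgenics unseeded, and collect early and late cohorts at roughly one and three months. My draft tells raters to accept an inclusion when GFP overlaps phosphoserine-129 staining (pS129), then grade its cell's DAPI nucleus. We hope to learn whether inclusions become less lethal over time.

Your time comparison depends above all on which cells hold the inclusions. In such mice, neurons account for around half before day 50, and astrocytes for around 90% later. Median survival with an inclusion is roughly a week in neurons but exceeds 80 days in non-neuronal cells, the bulk of which are likely to be astrocytes. Cleared cells leave nothing to score. Pooled pyknosis could therefore fall without inclusions becoming any safer for neurons.

Your overlap rule needs testing as well, because a minority of GFP inclusions can be pS129-negative, often in pyknotic cells. Give the raters this procedure.

1. Fix the GFP brightness and compactness cutoffs using unseeded transgenic tissue.
2. Mark every qualifying object without access to the pS129 image.
3. Grade the nucleus, reveal pS129, and enter the two results separately.
4. Assign the host using NeuN for neurons, GFAP for astrocytes and Iba1 for microglia.
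5. Calculate each animal's pyknotic fraction twice, once for all marked cells and once for pS129-positive cells only.
6. Examine negatives with an amyloid dye whose signal separates from GFP and DAPI, and note whether an engulfing cell encloses them.

Let those results settle the rule. If the two fractions agree, your draft definition is adequate. If the negatives raise the fraction, take up dye and are not engulfed, the first revision to try is accepting inclusions on GFP morphology and treating pS129 as an attribute. If they are engulfed or fail to bind dye, adding them could exaggerate inclusion-associated death, so tabulate them apart from confirmed inclusions. If you find a mixture, report the confirmed and unconfirmed groups separately.

In every case, give both estimates for each host type and cohort, and compare early neurons with late neurons when addressing your question.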